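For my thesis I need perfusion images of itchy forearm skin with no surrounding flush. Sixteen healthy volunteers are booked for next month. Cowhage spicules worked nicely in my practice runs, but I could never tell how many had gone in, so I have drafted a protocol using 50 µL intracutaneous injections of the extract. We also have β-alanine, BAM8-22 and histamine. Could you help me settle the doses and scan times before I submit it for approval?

Change the agent before you submit. Your practice runs worked because spicules deliver cowhage superficially. Injected extract is likely to hurt more and give a flare of 10 cm² or more, seemingly because it reaches deeper mechano-insensitive C-fibres. Recruiting even a minority of these appears sufficient.

Use your β-alanine at 8.9 mg/mL (100 mM) and your BAM8-22 at 0.04 mg/mL (about 20 µM), made up in synthetic interstitial fluid at pH 7.4. Do not copy spicule-loading recipes, which are 10 and 100 times stronger, respectively. A little redness at the BAM8-22 site is no reason to discard it.

Keep the 50 µL volume, add vehicle and histamine sites, and wait at least 10 minutes between injections. Scan about 4.5 × 4.8 cm from 30 cm, before injection and 1.5 and 3.5 minutes afterwards. Take separate itch and pain scores every 10 seconds for 6 minutes. Convert pixels above baseline noise to area, and compare the larger value with your controls and a tentative 1 cm² limit. These doses rest on little data, so try them in a few volunteers first.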